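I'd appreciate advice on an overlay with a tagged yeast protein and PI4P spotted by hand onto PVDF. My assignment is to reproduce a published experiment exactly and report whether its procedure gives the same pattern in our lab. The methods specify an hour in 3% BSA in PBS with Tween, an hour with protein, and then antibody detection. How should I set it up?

Follow the published order. When the goal is to discover what a protein binds on hand-spotted PVDF, blocking first can weaken or hide spots, and the default is 1.5 hours with blocker and protein together. Your goal, however, is exact reproduction, and merging the steps would test a different procedure. Match the stated lipid amounts, buffers, controls and detection, and describe any blank as no signal under those conditions, since it cannot prove a lack of binding. Go ahead with an hour of blocking followed by an hour of protein.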